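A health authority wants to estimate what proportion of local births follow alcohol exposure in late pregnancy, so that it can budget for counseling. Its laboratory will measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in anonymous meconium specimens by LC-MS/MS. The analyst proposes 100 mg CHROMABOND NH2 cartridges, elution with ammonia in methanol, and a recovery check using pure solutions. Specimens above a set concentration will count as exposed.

**1. The recovery check contains no meconium. Why does that matter?**

Ammonia in methanol recovers both markers almost completely from pure solutions, yet leaves large interferences with meconium. The check would pass while the exposure count could be wrong.

**2. How should the markers be taken off the cartridge?**

They should come off one at a time. Keep the preliminary hexane extraction and the hexane and dichloromethane cartridge steps, then recondition, load the polar extract, wash and dry. EtS comes first, in 1 mL of 25% ammonium hydroxide mixed 5:95 with acetonitrile. Practical experience shows EtG and impurities staying put. Next, 1 mL of 1% formic acid in methanol carries impurities away. After a methanol rinse and drying, 1 mL of 3% formic acid in methanol delivers EtG. Evaporate the two fractions before combining them.

**3. What else does a sound estimate require?**

Calibration must account for matrix effects, which can exceed 20% even after this cleanup. The laboratory should count exposed births only from sequentially eluted specimens read against a matrix-matched curve.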